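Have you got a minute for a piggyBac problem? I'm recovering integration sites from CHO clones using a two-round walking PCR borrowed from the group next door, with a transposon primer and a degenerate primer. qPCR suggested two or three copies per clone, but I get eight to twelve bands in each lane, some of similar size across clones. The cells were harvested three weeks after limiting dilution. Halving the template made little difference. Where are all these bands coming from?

Probably a mix of real junctions and PCR background. One real insertion can give several bands, because the degenerate primer lands at different distances. Shared sizes across independent clones suggest the transposon primer mispriming on hamster DNA or the degenerate primer acting at both ends. Mixed clones or leftover donor plasmid are less likely.

Check the borrowed program. Linear cycling followed by only a few cycles cool enough for a highly degenerate primer should favor junctions, probably because they need one inefficient priming by it rather than two. If yours has many cool cycles, try about 20 stringent ones, then just one to three cool ones.

With so few copies, background is possible either way. Run untransfected CHO DNA and a reaction without the transposon primer alongside, and discount matching bands. If background persists, use a nested transposon primer in round two, dilute round one 1:100, and raise the second annealing temperature a few degrees.

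Sequence the surviving bands. Real transposition junctions show the transposon end, its four-base target site, then hamster DNA. Count distinct junctions and confirm each with a locus primer. If background still dominates, switch to splinkerette PCR.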